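Dear Mira,

When a signal requires something beyond the activity you want, real activity can go unrecorded.

A phage makes a plaque, a clearing in a bacterial lawn, only by spreading through agar over repeated infections. On some strains it produces offspring without managing that. Plaque counts omit those hosts, while measuring phage multiplication in broth finds them.

Likewise, Newcastle disease vaccine vectors are counted by the damage they do to cultured cells. Some cell lines barely change appearance when infected, so the count comes out too low. In both cases, infection has to clear a further hurdle to be seen.

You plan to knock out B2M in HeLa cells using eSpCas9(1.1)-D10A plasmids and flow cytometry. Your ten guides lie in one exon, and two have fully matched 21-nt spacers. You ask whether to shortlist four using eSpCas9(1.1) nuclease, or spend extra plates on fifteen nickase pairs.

Your shortlist would add a hurdle too, since each guide must get both strands cut unaided. In a pair it need only nick one. Poor nuclease guides, including lengthened or shortened ones, can make good nickase partners, perhaps because the second cutting domain, RuvC, is no longer needed, or because the stronger guide compensates. Your best pair might never be assembled.

Spend the plates. You might hope to test guides individually, as with phages in broth, but single nicks give too little knockout to rank. Test opposite-strand, PAM-out pairs up to about 100 bp apart, giving each guide several partners where possible, in three independent transfections. Compare background-subtracted knockout around day 10, corrected for transfection, and exclude nothing for nuclease activity or spacer length alone.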